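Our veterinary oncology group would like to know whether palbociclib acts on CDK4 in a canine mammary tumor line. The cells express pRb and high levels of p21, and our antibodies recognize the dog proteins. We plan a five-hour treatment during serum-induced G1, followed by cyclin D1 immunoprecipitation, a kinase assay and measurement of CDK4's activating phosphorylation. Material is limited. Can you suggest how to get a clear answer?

The usual approach reads lower cyclin D1-associated activity as proof of drug action, but that activity can survive effective treatment, as can the activating phosphorylation (T172 in humans). You could wrongly label your line insensitive. Palbociclib is lost in the washes, and it seems to leave active CDK4 outside the p21-containing complexes that predominate in untreated cells. Cyclin antibodies recover both kinds.

Spend your first material on a dose series, measuring phosphorylated pRb against total pRb in whole lysate. At a dose that suppresses this ratio, share each lysate between cyclin D1 and p21 antibodies, adding cyclin D3 if supplies allow. Determine activity per recovered CDK4 and the phosphorylated fraction, which is the most acidic spot on two-dimensional gels divided by total CDK4. Note recovery too.

If both measures drop only in the p21 sample, the findings fit successful inhibition and no extra drug is needed.

This behavior is known qualitatively from one human line, so verify it in yours. Roscovitine throughout stimulation should show whether you can detect a cyclin-bound phosphorylation decrease.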